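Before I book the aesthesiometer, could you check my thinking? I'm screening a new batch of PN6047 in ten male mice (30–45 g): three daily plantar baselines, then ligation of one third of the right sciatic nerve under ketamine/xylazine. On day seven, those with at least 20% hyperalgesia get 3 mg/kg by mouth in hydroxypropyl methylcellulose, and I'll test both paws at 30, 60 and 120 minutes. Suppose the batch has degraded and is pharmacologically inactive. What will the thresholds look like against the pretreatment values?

They should stay close to the day-seven pretreatment values at 30, 60 and 120 minutes. The right paw will remain hypersensitive, and the left should stay near its own predose level.

Could the vehicle or the gavage lift thresholds enough to look like relief? Hydroxypropyl methylcellulose is essentially unabsorbed and isn't an analgesic. Restraint can cause stress analgesia, but after a brief, competent gavage that should be small and largely gone by 30 minutes. It would also tend to affect both paws, so you'd see it on the left. I can't see it producing a sustained reversal on the injured side.

The ketamine and xylazine will have cleared long before then, and hypersensitivity after partial ligation lasts for weeks, so there won't be any real recovery within your two hours. Individual readings will wobble, and mice that only just met the cutoff may read a little higher on retesting, but the gap between the paws should remain. Go ahead and book it, and expect essentially flat time courses from an inactive batch.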